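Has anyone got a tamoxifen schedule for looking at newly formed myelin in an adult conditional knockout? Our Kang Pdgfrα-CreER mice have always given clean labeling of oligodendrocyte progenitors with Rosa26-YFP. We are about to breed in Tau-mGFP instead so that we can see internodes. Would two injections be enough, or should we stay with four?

Best answer: Change the driver first. With Tau-mGFP, Kang can label so much of the CNS that individual cells disappear, even after one injection. Use the weaker Rivers Pdgfrα-CreERT2 line, which marks some progenitors plus their progeny. The evidence is thin, so check your cross by GFP and PDGFRα staining at days 7 and 30, with vehicle and Cre-negative controls. Because Rivers reaches only about half of progenitors, confirm your phenotype in Kang mice lacking Tau-mGFP by giving EdU and counting EdU-positive, CC1-positive new oligodendrocytes.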